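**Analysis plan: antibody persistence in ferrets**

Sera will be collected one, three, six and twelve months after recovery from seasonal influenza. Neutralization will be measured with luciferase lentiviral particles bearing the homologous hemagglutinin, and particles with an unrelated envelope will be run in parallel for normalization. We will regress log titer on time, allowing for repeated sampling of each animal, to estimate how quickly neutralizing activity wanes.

Conventional normalization treats VSV-G particles as indifferent to serum, yet sera from influenza-infected ferrets have been reported to inhibit them. Dividing by a suppressed control would lower our titers and, if suppression varied over time, distort the waning rate.

Our initial control will instead carry RdPro, which such sera reportedly spare. Because the evidence for that preference is limited, acceptance will rest on our own samples. Three sera spanning early and late bleeds will receive the full study preparation. They will be titrated against RdPro in duplicate on one plate, from the highest assay concentration downward, with no-serum wells included.

RdPro will be accepted if infectivity stays close to the no-serum level across all dilutions. Otherwise, VSV-G will undergo the same test. Failure of both will prompt a cell viability assessment, and neither will be used for normalization. Any change in serum source or treatment will trigger retesting.

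The waning model will use normalized titers only from an accepted control, applied to all four time points.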